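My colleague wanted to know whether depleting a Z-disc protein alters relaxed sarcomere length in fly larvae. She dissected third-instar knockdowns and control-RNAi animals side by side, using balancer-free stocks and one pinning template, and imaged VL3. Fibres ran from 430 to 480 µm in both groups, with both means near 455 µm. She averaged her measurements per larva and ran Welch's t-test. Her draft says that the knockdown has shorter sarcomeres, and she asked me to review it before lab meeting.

Her comparison is sound, and she can present it as it stands.

Comparing genotype means goes wrong when one group contains smaller animals. Sarcomeres tend to lengthen as larvae grow, including during the third instar, so poor growth can pass for a structural defect. The remedy then is to compare a single muscle within a shared range of fibre lengths, such as 400–500 µm.

Here, the VL3 fibres already cover the same narrow range and have the same mean. The bias from size is about the slope of sarcomere length against fibre length, multiplied by the gap between the group means for fibre length. Her gap is essentially zero, so the product is too. Evidence for that slope is mixed across laboratories, and she can see her own by plotting the two columns she already has. No plausible value would change this verdict, and trimming the data further would only waste larvae.

The other design choices also hold up. Her stocks have no balancer to bring in Tubby, which shortens sarcomeres, and the template keeps stretch consistent.

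I advised her to finish in the ordinary way:

1. Keep every technically acceptable VL3 fibre.
2. Continue using one average per larva, because fibres from the same animal are not independent.
3. Plot those averages by genotype.
4. Give the difference in means, its 95% confidence interval, the Welch test result and the number of larvae.
5. Put the muscle identity and fibre lengths in the legend, so that listeners can see the groups are comparable.

Her wording, that the knockdown has shorter sarcomeres, fits the evidence. A later claim that the protein sets their length directly would need crawling measurements, because activity affects sarcomeres and reduced contraction can lengthen them. Myosin staining would then help establish which bands change. Neither experiment is needed for the statement she is making now.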